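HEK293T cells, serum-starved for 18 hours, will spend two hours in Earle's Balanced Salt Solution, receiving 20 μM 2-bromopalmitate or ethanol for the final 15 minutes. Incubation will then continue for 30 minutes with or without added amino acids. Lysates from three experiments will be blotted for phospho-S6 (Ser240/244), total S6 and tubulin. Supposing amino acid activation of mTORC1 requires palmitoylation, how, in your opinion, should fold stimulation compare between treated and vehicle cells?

The step I would look at hardest is adding 2-bromopalmitate in plain salts. With no albumin to bind it, 20 μM is a much stronger exposure than it would be in serum, and this reactive fatty acid also enters membranes, forms a CoA ester and inhibits lipid metabolism. Energy stress or detachment could therefore lower phospho-S6 independently of palmitoylation. However, EBSS supplies glucose and exposure totals only 45 minutes, so wholesale toxicity is unlikely. Any modest contribution would push in the predicted direction, limiting what the result proves without reversing it. Cysteine in the amino acid mix should react too slowly to quench much drug.

Ethanol is not entirely inert either, since it diverts phospholipase D from making phosphatidic acid, which supports mTORC1. Substantial inhibition generally takes something approaching 1%, whereas a typical stock would give roughly 0.1% or less, matched between groups. That should leave the vehicle response intact. The long serum starvation will reduce growth factor input, but HEK293T cells generally retain enough to respond to amino acids.

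Timing also matters, because the inhibitor blocks new palmitoylation without stripping existing palmitate. If the relevant proteins held their palmitate for many hours, a real requirement could be missed. But the drug remains present during stimulation, and albumin-free delivery favours rapid uptake, so both rapidly cycling and newly induced palmitoylation should be affected. Stable pools are more likely to leave a residual response than to hide the effect altogether.

On your supposition, I expect fold stimulation to be smaller with 2-bromopalmitate. Vehicle cells should show a clear rise in phospho-S6 relative to total S6, while treated cells should show a blunted rise, probably still above one-fold. Calculate each against its own no-amino-acid control, and show the normalised signals too, since faint starved bands make ratios unstable.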